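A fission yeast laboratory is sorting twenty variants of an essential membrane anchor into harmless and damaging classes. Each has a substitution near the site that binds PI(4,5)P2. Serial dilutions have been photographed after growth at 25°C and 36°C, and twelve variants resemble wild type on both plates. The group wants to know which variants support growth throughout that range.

Start from what produces a colony. Suppose growth requires the lipid-bound fraction of the anchor, f, to exceed a threshold. For simple binding at temperature T,

f(T) = L(T) / [L(T) + K(T)],

where L is the available lipid and K is the dissociation constant. Growth therefore depends on L/K.

If warming raises K while L stays fixed, f falls steadily, and passing the hottest plate guarantees passing the others. But heat can also raise PI(4,5)P2. If K climbs first and L catches up later, f can dip below the threshold and then recover. Two passing endpoints thus cannot establish what happens between them.

It follows that the interior must be sampled before any variant is cleared. Spot all twenty beside wild type at 25, 30, 34, and 36°C in verified incubators, repeat any reversal, and report each temperature separately.

A few budding yeast pocket mutants do fail at 35°C yet grow at 37°C. Lipid compensation remains an unproven explanation, and only the added plates will show whether this anchor has a similar dip.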